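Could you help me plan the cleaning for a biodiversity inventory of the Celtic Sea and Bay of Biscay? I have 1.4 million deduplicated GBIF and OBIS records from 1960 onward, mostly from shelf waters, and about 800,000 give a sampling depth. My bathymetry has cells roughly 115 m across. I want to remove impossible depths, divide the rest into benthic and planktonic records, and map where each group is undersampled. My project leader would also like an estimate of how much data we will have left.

The usual move is to delete everything deeper than its seafloor pixel, but that could cost about 400,000 of your 800,000 records with depths, largely on the shelf. Perhaps only one survivor in twenty would be benthic, so your map could show gaps that the cleaning created. A plausible, untested explanation is that bottom samples sit at the cutoff, where small errors fail whole stations.

I would run two distinct checks and give your project leader a separate count for each.

1. Divide the region at the 500 m contour. Exclude records that claim more than 500 m but plot on the shallow side. Expect well under one percent to fail. This check misses errors within a zone.
2. Assign the 600,000 records lacking depth to zones by position. Mark them and retain them for coverage and richness.
3. For the others, calculate d = sampling depth − seafloor depth, both positive downward, and choose a tolerance t from the reported depth accuracy. Call a record planktonic if d < −t, benthic if |d| ≤ t, and below the seafloor if d > t. Tally coastal records without a pixel separately.
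4. Try this on a random sample before quoting a loss. Other groups' results are mixed, and half may not apply to your waters. Keep below-seafloor records on file, flagged and outside the habitat split, since they may be valid.
5. Map those flags and tabulate them by source, station, decade and zone. Small excesses suggest a resolution mismatch, while large or constant ones suggest faulty metadata.
6. Repeat with several tolerances and report the counts. Do not promise that widening t will rescue most records, because that is untested and many will lack coordinate uncertainty.
7. Look up where known bottom dwellers, such as Norway lobster, landed. The labels describe position rather than ecology, so do this before calling any area undersampled.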